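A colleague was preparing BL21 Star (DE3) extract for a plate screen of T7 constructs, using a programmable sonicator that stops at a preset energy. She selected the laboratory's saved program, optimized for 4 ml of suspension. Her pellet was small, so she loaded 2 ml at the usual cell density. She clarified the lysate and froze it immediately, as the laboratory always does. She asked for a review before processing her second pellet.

The same energy went into half the volume, doubling the joules per milliliter. Immediate freezing suits this strain at optimal energy, but a doubled dose lowers activity, and a run-off incubation then becomes useful. Any lysate made this way should be clarified, kept at 37°C for an hour, and spun again (12,000 × g, 10 minutes, 4°C) before its supernatant is frozen. The gain on her instrument is uncertain, so she should assay an unincubated portion alongside. Better still, she can recalibrate for 2 ml, starting at half the preset energy and comparing both treatments.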